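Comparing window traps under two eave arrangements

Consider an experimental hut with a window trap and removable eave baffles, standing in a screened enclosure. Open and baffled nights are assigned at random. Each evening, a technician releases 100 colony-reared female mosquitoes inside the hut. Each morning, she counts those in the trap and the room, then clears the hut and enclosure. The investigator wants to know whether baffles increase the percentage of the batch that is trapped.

When wild mosquitoes must find their own way in, baffles may restrict entry, lowering room counts and raising the trap's share without extra captures. Absolute counts must then settle the interpretation. Here, a known number starts indoors, so that concern does not apply. Divide each night's trap count by 100 and compare the arrangements as usual, with a confidence interval that treats nights as replicates. A higher percentage means that more were trapped. Baffle results vary among laboratories, so confirm any benefit in your own huts.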